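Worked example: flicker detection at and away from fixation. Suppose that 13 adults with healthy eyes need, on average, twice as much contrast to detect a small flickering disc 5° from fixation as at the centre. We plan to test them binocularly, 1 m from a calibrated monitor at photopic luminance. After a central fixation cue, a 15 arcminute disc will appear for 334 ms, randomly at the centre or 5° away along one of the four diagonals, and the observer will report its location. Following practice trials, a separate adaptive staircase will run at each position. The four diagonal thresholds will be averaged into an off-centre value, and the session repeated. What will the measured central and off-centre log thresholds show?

A factor of two is 0.30 log units, so I am looking for something that could erase or badly inflate that gap while repeating neatly in both sessions.

Guessing habits could do so unnoticed. With a separate staircase at each position, someone who answers "centre" whenever unsure earns extra correct responses there and lowers that threshold. If half of all guesses went to the centre instead of a fifth, a staircase aiming at about 71% correct would need real detection on about 41% of central trials instead of 63%. With a typically steep contrast detection function, I estimate roughly 0.1 log units of extra separation. That takes a strong preference shared across the group, and it still preserves the ordering. With practice and randomised positions, I expect less.

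The fixation cue could work the other way by masking the central disc. To erase the difference, it would have to double the central threshold. A strong marker overlapping the target might matter, but here the cue precedes a target lasting 334 ms, and forward masking from an ordinary cue should largely fade early in that interval.

Finally, I wonder whether averaging the diagonals hides real differences between quadrants. All four have the same eccentricity, avoid the horizontal and vertical meridians where asymmetries are strongest, and lie well inside the blind spot's eccentricity. Binocular viewing also evens out nasal and temporal differences. Any remaining upper versus lower difference should be small beside a factor of two, and the average is the quantity being asked about anyway.

I expect the measured off-centre log threshold to be about 0.30 log units higher than the central one, with some scatter among observers and sessions. The experiment should recover the roughly twofold contrast requirement at 5°.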